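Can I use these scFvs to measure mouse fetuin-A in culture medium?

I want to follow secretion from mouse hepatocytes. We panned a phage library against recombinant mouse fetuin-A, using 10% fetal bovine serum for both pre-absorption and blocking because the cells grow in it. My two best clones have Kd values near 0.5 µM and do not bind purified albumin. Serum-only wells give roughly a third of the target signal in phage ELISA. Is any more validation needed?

Yes, test purified bovine fetuin-A before anything else. Fetal bovine serum is loaded with this homologue, and clones that recognise it can survive both pre-absorption and panning in serum. Your serum-only signal could be exactly that. Albumin has a different fold, so a negative result there leaves the question open.

Immobilise mouse and bovine fetuin-A at similar densities and titrate each scFv in twofold steps from about 0.08 to 10 µM, adding lower concentrations if the responses saturate. Fit both with the same model and calculate Kd(bovine)/Kd(mouse). A ratio near one means the clone cannot distinguish secreted protein from the supplement. You need a large ratio, because bovine fetuin-A will probably be in great excess.

Include albumin at the top concentration and run an unselected scFv of the same framework across the panel. If those stay negative while bovine fetuin-A binds, a shared epitope is likely. Consider reselecting with a different blocker and counter-selection on purified bovine fetuin-A, then repeat the titrations. Failure rates for depletion are not established, so check both clones.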